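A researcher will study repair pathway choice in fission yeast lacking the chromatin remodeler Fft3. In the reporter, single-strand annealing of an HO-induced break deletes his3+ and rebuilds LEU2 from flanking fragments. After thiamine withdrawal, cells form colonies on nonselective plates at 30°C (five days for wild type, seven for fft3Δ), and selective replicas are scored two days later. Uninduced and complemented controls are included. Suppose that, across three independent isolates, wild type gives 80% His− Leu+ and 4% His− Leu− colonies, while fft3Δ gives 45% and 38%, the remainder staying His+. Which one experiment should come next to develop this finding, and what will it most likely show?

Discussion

Start with what moved. Total His− colonies are 84% in wild type and 83% in fft3Δ, so the entire difference lies in whether those colonies score as Leu+. Because Fft3 belongs to the Fun30 family, which promotes resection, the attractive interpretation is that annealing fails and deletion-forming end joining takes over. That would suggest measuring resection next, but it assumes that Leu− means LEU2 was never rebuilt.

Altered cutting explains little, since weaker HO induction should increase the His+ fraction. A stray mutation is also unlikely across three isolates with a complemented control. A true pathway switch remains possible, particularly if small deletions at the cut can inactivate his3+. However, poor resection would usually also kill some cells or favor repair that preserves the marker, enriching His+ survivors. Here, alternative repair would have to replace the lost annealing events almost exactly.

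The simpler possibility is that annealing occurs but its product goes unscored. The mutant needs seven days to form colonies even without selection, yet its replicas receive the same two days as wild type. LEU2 is a budding yeast gene whose single copy can complement fission yeast leu1 weakly, and losing Fft3, which maintains chromatin boundaries, could reduce its expression further. Slow growth plus marginal expression could make correctly repaired colonies look negative. Neither control excludes this, because uninduced cells have not rebuilt LEU2, and complementation restores growth and chromatin along with any repair function.

The next experiment should therefore be to determine the reporter's structure in about two dozen His− Leu− mutant colonies, taken from the nonselective plates across all three isolates. Amplify from outside both repeats and sequence the products, using a Leu+ colony as the reference. Most will probably contain a correctly rebuilt LEU2, indicating a growth or expression defect rather than changed pathway choice. That outcome is more likely than not, though far from assured, and the same sequences would reveal end-joining junctions if they are present.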